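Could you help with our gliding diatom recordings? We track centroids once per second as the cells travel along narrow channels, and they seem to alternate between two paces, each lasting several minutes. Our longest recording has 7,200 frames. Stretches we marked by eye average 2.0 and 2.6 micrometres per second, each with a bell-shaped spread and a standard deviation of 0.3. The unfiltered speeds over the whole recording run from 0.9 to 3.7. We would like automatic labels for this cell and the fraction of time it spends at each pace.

Fit a standard Gaussian hidden Markov model to the speeds. I would advise differently if there were isolated readings far from both means, because Gaussians let those force false switches. That calls for Student's t emissions, pooled covariance and a fixed switching penalty. Your most extreme speeds, however, lie less than four standard deviations from the nearer mean, just as normal scatter predicts for 7,200 frames. There are no heavy tails to accommodate.

First, set up two normal emissions with means of 2.0 and 2.6 and a standard deviation of 0.3. Leave the speeds untransformed, since they are already symmetric within each pace. Begin with switching probabilities of about 1/200 per frame.

Next, run Baum-Welch to convergence, letting it estimate the means, variances and transition probabilities. Average each state's posterior probability across frames to get its share of the time, and take the Viterbi path for your labels.

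Last, overlay those labels on the stretches you marked. A plain speed threshold would mislabel many frames because the distributions overlap, whereas this fit resolves them using their neighbours.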